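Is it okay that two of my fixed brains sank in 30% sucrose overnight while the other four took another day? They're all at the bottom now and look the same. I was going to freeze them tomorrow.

Yes, that's fine, and you can freeze them tomorrow. Sinking time often varies by a day or so with brain size, fixation and trapped air. What matters is that all six have sunk, which is the usual sign that enough sucrose has got in. The extra time won't hurt the early two.

Keep them at 4 °C until then. Blot off the surface sucrose before embedding, since a wet film can make the tissue pull away from the OCT during cutting. Freeze on powdered dry ice or in isopentane chilled to about -40 to -50 °C, then store them tightly wrapped at -80 °C.

On cutting day, give the blocks at least 30 minutes in the cryostat at around -20 °C so they aren't brittle.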